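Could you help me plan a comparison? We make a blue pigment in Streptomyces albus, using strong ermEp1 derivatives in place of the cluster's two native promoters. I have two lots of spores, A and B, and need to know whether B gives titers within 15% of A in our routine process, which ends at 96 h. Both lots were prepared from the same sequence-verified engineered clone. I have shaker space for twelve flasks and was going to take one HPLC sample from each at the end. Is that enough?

Grow both lots side by side and compare them at your usual 96 h harvest. One endpoint per flask suits your question.

A shared harvest can mislead when strains carry different promoters. Replacing native promoters with ermEp1 derivatives can make production start later and continue longer, so an engineered strain may look poor at its parent's optimum. Your lots come from one clone and have the same promoters on the same operons. That source of bias is absent, and you need no reporter fusions or extended time courses.

1. Count viable spores in each lot so that you can inoculate equal numbers. Otherwise, a difference in stock concentration could look like a difference in quality.

2. Start six independent seed cultures per lot, and use each to inoculate one production flask. Keep the medium batch, flask type, fill volume and seed age the same.

3. Assign shaker positions at random, so that neither lot gets all the warmer or cooler places.

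4. Harvest every flask at 96 h and check for contamination. Extract equal volumes by your routine method, and run the extracts in random order against one calibration curve. Record dry biomass as a check on growth.

5. Take the logarithm of each titer and calculate the mean difference, B minus A, with its 90% confidence interval. Transform these back to obtain a ratio and its interval. Count flasks as replicates, since repeat injections only measure instrument variation.

6. Accept B if the whole interval lies between 0.85 and 1.15. If it crosses a limit, equivalence has not been shown, and you may need a larger run. If it lies wholly outside that range, reject the lot and review how it was prepared and stored.

If B passes, put it into routine use with your existing harvest time.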